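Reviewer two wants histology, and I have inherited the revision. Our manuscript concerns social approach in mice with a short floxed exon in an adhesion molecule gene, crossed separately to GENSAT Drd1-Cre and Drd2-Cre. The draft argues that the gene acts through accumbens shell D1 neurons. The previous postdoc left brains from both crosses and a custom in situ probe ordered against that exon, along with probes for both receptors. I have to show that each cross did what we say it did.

Ordinarily I'd photograph a blank D1 cell beside a labeled D2 cell and quantify one population against the other. That presumes the D2 population is normal, yet under this Drd1 driver most of it can lack the transcript. I could be photographing one of the exceptions.

So my first job is finding Cre-negative littermates and a germline null to hybridize with both crosses. Our exon is short, and the probe may run into sequence that survives. Something like a fifth of null cells could score positive. I'll request its boundaries and run RT-PCR across the deletion.

Once the control and null have set my thresholds, I'll score without knowing genotypes. For each neuron type, I'll subtract the null's positive fraction from both the conditional and control fractions, then divide the first difference by the second.

Little is known about how this varies between genes, so ours may be fine. If D2 retention under Drd1-Cre is well below one, though, our claim must soften. Normal behavior in Drd2-Cre mice wouldn't rescue it, because the effect might require loss from both populations.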